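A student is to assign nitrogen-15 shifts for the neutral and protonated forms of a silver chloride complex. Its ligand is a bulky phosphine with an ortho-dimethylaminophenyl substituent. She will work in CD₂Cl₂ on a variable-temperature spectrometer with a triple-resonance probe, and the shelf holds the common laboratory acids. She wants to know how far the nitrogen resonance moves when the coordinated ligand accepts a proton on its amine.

Question 1. Which acid should she choose, and why?

She should choose HCl. Triflic acid seems natural because it is strong and its anion binds weakly, but in a complex of this description it protonates phosphorus and displaces silver, even on cold addition. Any nitrogen shift would then belong to the wrong compound. Cold HCl puts the proton on nitrogen and leaves silver on phosphorus. Acetic acid is reported not to protonate the complex in solution. Chloride binding to silver is a plausible reason for HCl's success, though mildness alone might account for it.

Question 2. How should she prepare and handle the sample?

She first measures the neutral complex at the intended low temperature, using a long-range ¹H–¹⁵N correlation from the N-methyl protons because there is no N–H yet. She then cools 10 mg in CD₂Cl₂ to −70 °C in dry ice/ethanol and adds 1 equiv of 4 M HCl in dioxane. The tube goes straight into a cold probe, where she records ¹H and proton-decoupled ³¹P spectra. Some neutral complex may persist. If the new phosphorus peak is featureless, she warms to −60 and then −50 °C to resolve it. That is her upper limit throughout, because the product reportedly breaks down slowly at higher temperatures.

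Question 3. What evidence lets her assign the new shift to the intact complex?

She needs both an N–H signal and a new phosphorus signal split by silver. Proton decoupling ensures that the splitting is not due to P–H. A phosphorus singlet with a proton doublet of some 500 Hz would instead show silver loss, and she would give up the recipe for this ligand. Once both required signals are present, she records a cold ¹H–¹⁵N HSQC, subtracts the neutral shift from the N–H nitrogen shift, and reports the difference with the acid and temperature stated.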